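When does a visible effect prove that the whole job is done? A drug can stop juvenile liver flukes from moving while leaving their membranes intact and their enzymes active for days. Counting still parasites as dead overstates killing, so death needs its own test.

Likewise, an additive can stop protein aggregates from growing after a thaw, giving a steady light-scattering trace, at a dose far too low to prevent their formation. Protection must be judged by how much protein stays soluble. In each case, a modest achievement is mistaken for a demanding one.

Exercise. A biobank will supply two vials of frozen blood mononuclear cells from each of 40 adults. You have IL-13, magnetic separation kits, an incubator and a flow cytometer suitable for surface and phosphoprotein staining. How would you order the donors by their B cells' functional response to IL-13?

Solution. A response with several stages offers several places to measure, and an early one misses every failure beyond it. The convenient choice here is STAT6 phosphorylation. Like stillness or a steady trace, it shows that something has happened, while gene induction, like death or protection, requires more.

Donors differ in their expression of IL-13Rα1-LOR1a, a truncated receptor that permits pSTAT6 but dampens subsequent responses. Phosphorylation can thus place poor responders too high. Whereas the flukes can be stained straight away, these cells need further culture for the outcome to develop.

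Isolate B cells by negative selection and culture them with and without 20 ng/mL IL-13. At about 24 hours, stain for viability, CD19 and CD23. Rank on the CD23-positive percentage of live B cells, treated minus untreated. Freshly isolated cells are an unsuitable baseline, since their CD23 varies widely and falls in culture. Record 30-minute pSTAT6 separately as a secondary result, and use the second vials to confirm the highest and lowest donors.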